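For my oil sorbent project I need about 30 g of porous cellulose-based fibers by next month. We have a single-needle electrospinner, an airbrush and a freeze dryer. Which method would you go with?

I'd electrospin ethyl cellulose, which is already water-repellent, at 100 to 150 mL/h. Slow feeds clog, but fast ones probably outrun tip drying and can give 30 g of porous microfibers within hours.

Dissolve 20 wt% (10 mPa·s grade) in 80:20 ethanol/water by weight. Spin downward in a fume hood from a 22 G needle at 15 kV, 20 cm above a grounded collector. Raise the flow through the unstable intermediate rates until the cone retracts into the needle and the jet steadies. Your window may differ, so check this week that your pump copes and SEM cross sections show pores. The mats are weak.

Failing that, freeze-dry a fiber sponge:

- Disperse purchased cellulose nanofibrils in water at 1 to 2 wt%. About 2.5 L at 1.5% is plenty.
- Freeze it in trays about 1 cm deep and dry for two to three days per batch, checking your condenser's ice capacity first.
- Treat the sponges with methyltrimethoxysilane vapor at about 70 °C overnight, in a closed vessel with extraction, because untreated cellulose soaks up water too.

Take one gram through first, and check that water beads on a cut face.

Alternatively, use the airbrush to blow spin cellulose acetate. Start around 8 to 12% in acetone at 2 to 3 bar, collecting on mesh 20 cm away in a fume hood. Humid air or a dichloromethane/acetone blend encourages pores, but confirm them by SEM early.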